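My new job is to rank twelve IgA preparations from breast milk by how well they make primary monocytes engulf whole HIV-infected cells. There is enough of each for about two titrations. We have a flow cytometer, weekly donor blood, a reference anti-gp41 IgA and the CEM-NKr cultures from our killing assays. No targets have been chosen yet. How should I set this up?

Borrowing the line would be easy, but I would be moving a target from an assay that needs only contact into one that needs enclosure. A cell can touch something of any size, whereas it has only so much membrane to wrap around it. If wrapping becomes the limit, better antibody won't raise the signal.

Here the monocyte does the wrapping, and CEM cells are larger than it is. Even well infected and coated, they can give no measurable uptake, probably because of that size difference. I could get twelve flat curves, call every preparation inactive, and have used half my material.

So I'll use primary CD4+ T cells, which are smaller. I'll purify them by negative selection, activate them with phytohemagglutinin for 48 hours, and use them three to four days after infection. Having 10–40% p24-positive is enough. Each well gets 30,000 targets, 30 minutes with antibody at 37°C, and then 90,000 labeled monocytes for three hours. I'll count p24-positive monocytes lacking surface CD3 and subtract the irrelevant IgA value.

Other labs have had mixed results, so the line might work here. Before thawing any milk IgA, I'll check by titrating the reference from 0.05 to 1 µg/mL on both targets.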